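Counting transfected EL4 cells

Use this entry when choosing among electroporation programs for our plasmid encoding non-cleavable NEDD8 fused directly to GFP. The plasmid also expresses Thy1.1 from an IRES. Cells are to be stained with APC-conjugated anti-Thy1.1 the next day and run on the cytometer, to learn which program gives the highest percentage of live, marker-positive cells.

Rejecting these counts because the fusion is dim would waste a valid measurement. Directly joined NEDD8-GFP misleads in EL4 when green fluorescence is taken as protein abundance. Here the signal comes from an antibody on a separate protein, so GFP brightness never enters the count.

1. Gate live single cells, because dead cells bind antibody nonspecifically.
2. Set the APC threshold on stained, mock-transfected cells, which define the background.
3. Apply that threshold to every sample, so that percentages are comparable.
4. Adopt the program with the highest Thy1.1-positive percentage.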